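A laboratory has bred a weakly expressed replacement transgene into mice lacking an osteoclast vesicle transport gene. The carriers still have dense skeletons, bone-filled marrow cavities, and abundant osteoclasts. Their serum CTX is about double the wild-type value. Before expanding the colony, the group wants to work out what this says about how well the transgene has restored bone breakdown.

Judge the rescue by culturing osteoclasts on bone and measuring resorption per cell. The reason follows from how the serum signal arises.

Roughly, CTX is proportional to N × r, where N is osteoclast number and r is collagen breakdown per cell. When r falls, bone accumulates and offers more surface, so N can grow. This probably helps explain why CTX can be doubled despite nearly inactive cells.

Similarly, TRAcP 5b reflects N × s, where s is secretion per cell. Dividing gives r/s, which tracks r only if s holds steady. Faulty vesicle transport may lower both.

We therefore need r itself. With the marrow filled, use spleens from about six mice each of carriers, uncorrected mutants, and wild types. Grow the cells on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL. For each mouse, estimate r as resorbed area divided by multinucleated TRAP-positive cells in parallel wells.

Compare the confidence interval for r(carrier)/r(wild type) with a margin preset from wild-type variability. An interval below it means a persisting defect, one above means intrinsically functional cells, and one spanning it requires more mice.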